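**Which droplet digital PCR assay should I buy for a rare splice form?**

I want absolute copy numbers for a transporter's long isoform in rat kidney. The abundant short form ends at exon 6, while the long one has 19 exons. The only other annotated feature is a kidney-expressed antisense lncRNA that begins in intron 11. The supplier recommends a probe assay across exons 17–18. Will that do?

**Best answer:** A distal junction assay is the standard choice, but droplets count every RNA carrying that junction, wherever it began. Your intron 11 promoter could also launch a sense transcript whose unannotated first exon joins exons 12–19. The probe would report it as long isoform.

Choose a forward primer before that promoter. A spliced product from exon 11 into exon 12 excludes both the short form and any such transcript. The precedent is Trdn in mouse heart, so test your own locus by 5′ RACE before trusting counts from exons 17–18.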